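When does a reliable marker stop being reliable? In yeast meiosis, release of the protein Cdc14 signals chromosome separation, but in some checkpoint mutants it frequently comes too soon. The reason is unknown, and the stage is called early.

In human blood, helper T cells bearing CD25 and CD127 are mostly conventional. In breast tumours they can resemble regulatory cells, possibly through conversion, and get misclassified. Both rules falter when their context changes.

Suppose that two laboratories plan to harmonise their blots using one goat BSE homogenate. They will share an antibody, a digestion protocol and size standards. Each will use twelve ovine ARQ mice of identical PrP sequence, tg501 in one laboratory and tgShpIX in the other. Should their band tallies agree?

Here too one sign is expected to mean the same in two contexts, although context can alter what displays it. The mouse lines correspond to blood and tumour, without implying a common mechanism. A 21K band could be blamed on scrapie or poor technique.

Expect uniform 19K in tg501 and a 21K minority in tgShpIX, though the evidence is limited and the suggested causes, expression and background, are unproven. Set expectations per line, type brains individually, and exchange the same brain samples to compare technique. To confirm BSE, add ovine VRQ and bovine PrP mice and multiply fraction positive by a score that falls with longer survival. Look for the lowest efficiency in VRQ mice, roughly 0.2 against 0.7 in ARQ and 0.8 in bovine PrP mice.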